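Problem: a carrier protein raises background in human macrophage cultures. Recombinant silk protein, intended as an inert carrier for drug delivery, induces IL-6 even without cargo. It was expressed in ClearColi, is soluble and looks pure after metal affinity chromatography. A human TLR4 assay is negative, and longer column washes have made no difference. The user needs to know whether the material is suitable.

Likely cause: Bacterial stimulants, possibly TLR2-active lipoproteins, can survive extensive washing and go unseen in TLR4 assays.

Remedy: Apply polymyxin B resin even though the host is sold as endotoxin-free. Exchange the protein into phosphate-buffered 150 mM NaCl at pH 7.4, set it to 1 mg/ml and retain an untreated portion. For each milligram, use 200 µl of resin washed twice with endotoxin-free PBS. Agitate for 8 hours at room temperature, separate, sterile-filter and redetermine the concentration. These conditions rest on little evidence and silk can aggregate, so try a small volume first.

Verification: Dose both portions equally across the intended range on THP-1 NF-κB reporters engineered with CD14, TLR4 and MD2, including buffer, ultrapure LPS and lipopeptide wells. The cell choice is critical. A strong lipopeptide response in a CD14-poor line does not show that it can see these impurities.

If the signal persists: Repeat with new resin, aiming for buffer level at the dose you use. Test mammalian-expressed material before rejecting the carrier as inflammatory.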